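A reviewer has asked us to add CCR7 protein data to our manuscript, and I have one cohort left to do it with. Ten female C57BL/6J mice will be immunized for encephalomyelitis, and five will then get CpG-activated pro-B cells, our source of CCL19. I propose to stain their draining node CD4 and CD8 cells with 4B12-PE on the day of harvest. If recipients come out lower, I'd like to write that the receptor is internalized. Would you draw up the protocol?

Your PE signal comes from receptors that the antibody can bind. In this model, CCL19 occupies surface CCR7 and hides it from 4B12, so recipients stain lower, and that alone cannot establish internalization. Brief acid stripping largely abolishes the gap. Because results differ between labs, use this cohort to check it directly.

Make matched aliquots from all ten mice. Strip one in 0.2 M acetic acid plus NaCl, and verify the salt in an established protocol, since the method specifies 0.5 mM but convention is 0.5 M. A reasonable first guess at exposure is 15–60 seconds on ice, reduced if controls lose signal. Put its partner through the same manipulations at neutral pH. That partner is essential to your question, because CCL19 does also internalize CCR7, and recycling at the bench could contribute to recovery.

Return everything to neutral buffer, block Fc receptors for 10 minutes at room temperature, and stain with isotype controls included. Send the reviewer CCR7-positive percentages for both treatments. Expect acid-specific recovery in recipients, and on seeing it, write "masked" in place of "internalized."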